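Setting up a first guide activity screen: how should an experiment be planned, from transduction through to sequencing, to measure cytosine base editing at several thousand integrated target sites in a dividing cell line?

Use a lentiviral library with each guide and its target on the same construct, infect cells that stably express the editor, and sequence the cassette about 10 to 17 days later. For 5,000 members, I'd plan it like this:

- Check the materials. Include about 100 guides paired with unrelated targets and some known active pairs, and sequence the plasmid pool for evenness and correct pairing. Confirm that a good guide gives roughly 40% editing or better in your cells.
- Titer the virus on those cells, then infect at an MOI of about 0.3 so most transduced cells carry one copy. Around 20 million cells gives 1,000 transduced cells per member. Do two or three independent infections, plus one in editor-free cells to measure synthesis and sequencing errors.
- Start selection after 24 to 48 hours and continue until uninfected controls are dead. Maintain editor selection and keep at least 5 million cells per replicate at every split.
- Harvest on days 10, 14 and 17, freezing spare pellets. From about three weeks, measured editing can fall and replicates diverge despite high coverage, possibly because cells with little editor activity take over. Timing may differ in your line, so also sample days 3, 6, 21 and 27 to locate the rise and any decline.
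- Amplify guide and target together from about 40 to 50 µg of genomic DNA per sample, at roughly 2 µg per 100 µl reaction. Use a high-fidelity polymerase for about 20 to 22 cycles, then 6 to 8 for indexing, since overcycling creates chimeras.
- Sequence with paired reads covering both guide and target, aiming for 5 to 10 million pairs per sample. Staggered primers or 10 to 20% PhiX supply base diversity.

Discard mismatched guide-target reads, because lentiviral recombination otherwise makes good guides look weak. Require at least 100 correctly paired reads per member, calculate C-to-T conversion by position, subtract background and compare replicates. Within each replicate, pool reads from consecutive days where editing is near its maximum and both days and replicates agree.

If stable editor expression is toxic or gets silenced, install the library first and deliver the editor transiently, harvesting three to five days later. Either way, test 10 to 20 guides at their endogenous sites to see how well the ranking transfers.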